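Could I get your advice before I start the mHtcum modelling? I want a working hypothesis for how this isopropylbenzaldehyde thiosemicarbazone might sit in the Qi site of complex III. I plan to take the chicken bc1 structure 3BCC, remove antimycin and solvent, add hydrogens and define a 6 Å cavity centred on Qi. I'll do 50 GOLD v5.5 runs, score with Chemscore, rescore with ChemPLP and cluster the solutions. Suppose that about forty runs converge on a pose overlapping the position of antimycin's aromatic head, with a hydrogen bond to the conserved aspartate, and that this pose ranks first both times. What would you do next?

If I imagine this pose eventually proving wrong, despite good convergence and two top rankings, I trace the error back to the receptor preparation. Every run shares a rigid pocket shaped around antimycin, with no water, and both scoring functions reward similar contacts. Their agreement could not expose a missing water bridge or a misplaced side chain in this modest-resolution structure.

How likely is that to matter? Water does mediate some Qi contacts, particularly near the conserved histidine, so a flipped thiourea group or a shifted ring is plausible. To undo the hypothesis, though, the error would have to move the ligand away from this subsite altogether. Antimycin itself hydrogen bonds directly to the aspartate, and a small aromatic ligand with NH donors can reasonably do likewise. I would trust the general placement more than the individual distances.

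The other route to failure is that mHtcum acts elsewhere, since a cavity centred on Qi can only return Qi poses. That would matter for a claim about the target, but you are asking only how it might sit there.

I would therefore adopt this pose as the working hypothesis. I would check that haem bH was retained and the ligand geometry is sensible, and redock antimycin as a quick calibration, looking for agreement within roughly 2 Å. Then I would move to the bench, measuring antimycin-sensitive cytochrome c reductase activity with mHtcum and testing the predicted contact with an N-methylated analogue or Qi-site mutants that still respire.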